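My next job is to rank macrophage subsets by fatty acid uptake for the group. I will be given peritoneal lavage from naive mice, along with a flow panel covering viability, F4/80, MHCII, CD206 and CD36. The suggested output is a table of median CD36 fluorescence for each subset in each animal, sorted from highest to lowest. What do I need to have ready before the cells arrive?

Naive peritoneum is the detail that matters, because surface CD36 inverts the uptake ranking there. MHCII+CD206+ macrophages show less CD36 than F4/80-high residents but take in more BODIPY C16, so the suggested table would be upside down. With another tissue I'd check the proxy first, but here I simply need the dye.

I'll incubate cells with 5 µM BODIPY C16 in RPMI with 0.5 mM BSA for 20 minutes at 37 °C, wash cold, stain and acquire immediately. Then I'll subtract each subset's no-dye background and sort the table by uptake within each mouse.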